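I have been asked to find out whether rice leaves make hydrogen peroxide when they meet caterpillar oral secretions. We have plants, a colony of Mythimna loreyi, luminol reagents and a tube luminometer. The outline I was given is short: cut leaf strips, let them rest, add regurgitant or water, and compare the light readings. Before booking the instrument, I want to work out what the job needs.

I must dialyze the secretions before they touch a leaf. Crude M. loreyi regurgitant suppresses luminol light even at 1:500, so responding strips could look just like controls. Diluting further would weaken the elicitor too, and heating is unlikely to help because the interference appears to come from small molecules.

I will collect from late-instar larvae fed rice for at least three days, spin out debris, and note the volume. The unheated supernatant goes into 3.5 kDa tubing overnight, against several changes of cold water. I keep what stays inside and apply it at 1:100 final, scaling up the addition for any swelling.

I need the instrument before treatment and at about one, three and five hours. For both treated and water strips, I will convert light to H2O2 with standards and subtract the starting value.

Beforehand, I should check without tissue that 2 µM H2O2 adds about as much light in my diluted preparation as in water, and dialyze longer if it falls short. My conclusions will cover only the large molecules, since small elicitors can escape.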